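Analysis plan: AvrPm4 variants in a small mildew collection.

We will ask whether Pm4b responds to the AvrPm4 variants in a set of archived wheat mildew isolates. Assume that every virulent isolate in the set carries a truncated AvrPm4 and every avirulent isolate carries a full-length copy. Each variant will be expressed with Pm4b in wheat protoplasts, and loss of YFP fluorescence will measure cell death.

The design depends on whether variation in the recognised effector follows the phenotype. When AvrPm4 is intact and expressed in both groups and virulence maps elsewhere, candidates need testing with receptor plus AvrPm4, because a suppressor such as SvrPm4 shows nothing with the receptor alone. In this set, the truncations separate the groups exactly. Lost recognition is therefore the hypothesis to test, and pairwise expression tests it directly.

Each test well will receive 0.5 pmol of plasmid for each of the two Pm4b isoforms, 3 pmol of one effector variant and 3 pmol of YFP reporter. GUS plasmid will bring all wells to the same total DNA. Full-length AvrPm4 with Pm4b will be the positive control, and each variant will also be run without the receptor.

Because transient Pm4b-V2 causes some death itself, we will divide each test reading by the receptor-only reading from the same protoplast batch. A reproducible, receptor-dependent fall will count as recognition. We will proceed with the pairwise comparison, without suppression wells.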